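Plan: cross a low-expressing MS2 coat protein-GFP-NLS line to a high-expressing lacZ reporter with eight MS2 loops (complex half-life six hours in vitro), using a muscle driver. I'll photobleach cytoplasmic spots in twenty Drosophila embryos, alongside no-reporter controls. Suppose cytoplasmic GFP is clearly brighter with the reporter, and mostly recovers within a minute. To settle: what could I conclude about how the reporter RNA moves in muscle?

Photobleaching follows GFP, so the main question is whether that GFP is bound to RNA. The no-reporter signal is free protein and need not be an identical background in both samples. However, scarce coat protein and abundant loops favour binding, while the NLS draws unbound protein into nuclei. The clear cytoplasmic increase therefore suggests that most of your signal is RNA-bound.

Could coat protein exchange on stationary RNA produce the recovery? Dissociation would have to be several hundred times faster than in vitro, with enough free protein to replace it. Some acceleration in cells is plausible, but that much is unlikely.

The NLS might also hold tagged RNA in nuclei. Yet low coat protein expression means few tags per transcript, and the brighter cytoplasm shows that tagged RNA gets out. Partial retention would reduce the signal without explaining its recovery.

You could reasonably conclude that most tagged cytoplasmic reporter RNA is mobile, exchanging across the bleached distance within about a minute, rather than being stably anchored. Any unrecovered fraction may be slower or anchored. Recovery alone does not distinguish diffusion from active transport or brief tethering, although varying the bleach size would help separate them.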